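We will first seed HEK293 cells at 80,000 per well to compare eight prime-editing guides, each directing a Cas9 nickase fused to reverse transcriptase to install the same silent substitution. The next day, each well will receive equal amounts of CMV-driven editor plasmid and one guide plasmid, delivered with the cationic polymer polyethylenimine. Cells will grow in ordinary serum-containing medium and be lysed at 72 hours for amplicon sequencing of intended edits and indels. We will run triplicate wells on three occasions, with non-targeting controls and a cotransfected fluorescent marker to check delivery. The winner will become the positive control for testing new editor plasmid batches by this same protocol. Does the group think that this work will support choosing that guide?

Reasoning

The guide is wanted as a positive control for this same protocol, so it needs to give strong, repeatable editing in HEK293 cells with polyethylenimine at 72 hours. The comparison measures exactly that, and it doesn't matter whether the ranking would hold in another cell type or at a later harvest.

Could a guide win merely through better delivery? Transfection varies between wells and days, but the guide plasmids should be nearly identical in size, the DNA amounts are equal, and the fluorescent marker would expose poor wells. Triplicates on three occasions make it unlikely that one guide gets lucky throughout. If the best two are too close to separate, either would serve.

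I also wonder whether apparent edits could be sequencing or PCR errors, since the change is a single substitution. Those errors usually amount to a fraction of a percent at a given position, and the non-targeting controls measure that background, along with any pre-existing variant. A useful guide should sit far above it. The guide plasmid encodes the edit too, but primers in the flanking genomic DNA won't amplify it, and indels are scored separately from intended edits.

Then there is the chance that editing is too low to rank, or so high that it conceals a weak editor batch. Mismatch repair can suppress small substitutions, but HEK293 cells transfect readily, express strongly from CMV and tolerate polyethylenimine in serum. Three days is normally enough for measurable prime editing, and eight guides give several chances. Prime editing under these conditions also seldom exhausts the available alleles, so a substantially defective batch should lower the signal. Because the substitution is silent, selection for or against edited cells is unlikely to distort the result in that time.

Yes, I am confident that this design will support choosing the guide for its stated purpose, and the group should go ahead as planned.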